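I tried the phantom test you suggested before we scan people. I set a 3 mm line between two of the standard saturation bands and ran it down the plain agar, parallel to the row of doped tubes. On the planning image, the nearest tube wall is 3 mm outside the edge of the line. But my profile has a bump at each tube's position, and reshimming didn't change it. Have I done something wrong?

Probably not. Your line is probably much wider than 3 mm, because thick standard bands have soft edges that leave signal well inside their displayed boundaries. Without phase encoding, anything left in the slice collapses onto your line. Doping shortens T1, so the tubes also recover more than agar between saturation and excitation, and shimming won't fix either.

To check, turn phase encoding back on, keeping the bands, TR and flip angle unchanged, with a field of view covering the whole phantom. Include an unsaturated reference.

If the tubes fade with distance from the line, they're in the soft transition. The required gap varies between scanners, so step down from 3 mm, measuring width and centre signal, and continue into overlap only while enough signal remains. Expect roughly 6 to 9 mm, since narrowing also saturates the line itself. Reaching about 4 mm takes thin, sharp inner bands plus thick outer ones, which means pulse programming and more SAR.

If the tubes are uniformly bright against dark agar, put saturation as close to excitation as possible, then step its voltage up and down by 10 to 20%, within SAR limits, since a wrong flip angle also leaves signal. If they're dark and the bumps lie within the line, suspect susceptibility effects, which should shrink at shorter TE.

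Rotating the phantom so the slice misses the tubes should remove the bumps, but keep this arrangement as a test, because scalp fat also recovers quickly. For people, add fat suppression and repeat the imaging check, aiming for over 90% suppression and little summed signal outside the line. If leakage persists, try a small surface coil or a spin echo line with crossed slices.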